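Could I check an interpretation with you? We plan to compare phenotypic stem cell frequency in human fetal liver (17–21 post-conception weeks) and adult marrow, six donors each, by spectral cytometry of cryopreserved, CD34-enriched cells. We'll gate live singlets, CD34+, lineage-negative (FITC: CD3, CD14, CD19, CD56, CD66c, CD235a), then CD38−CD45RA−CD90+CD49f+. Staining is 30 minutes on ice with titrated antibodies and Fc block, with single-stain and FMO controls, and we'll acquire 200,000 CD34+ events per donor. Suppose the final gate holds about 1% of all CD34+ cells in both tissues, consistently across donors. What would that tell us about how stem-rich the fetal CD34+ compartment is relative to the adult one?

Equal percentages would imply equal phenotypic frequency only if the gates retain the same kinds of cells in both tissues. Fetal liver at this age is generally expected to be richer in primitive cells, so a tie deserves some scrutiny. Counting noise would not explain it, since you would have about 2,000 final events per donor. Freezing and enrichment can shift composition, but both tissues undergo them, and I see no strong reason for selective loss of fetal stem cells.

The lineage cocktail is harder to dismiss. Most of its members are conventional, but the usual granulocyte exclusion marker is CD66b, whereas you list CD66c. That is CEACAM6, an adhesion molecule with a wider distribution that includes some CD34+ progenitors. Its association with myeloid commitment in adult marrow does not establish its absence from fetal stem cells, which can carry antigens regarded as lineage markers in adults. If they express it, they would leave your numerator while remaining in the total CD34+ denominator. The loss could be very consistent across donors, and neither titration nor FMO controls would flag it, because the staining would be real. With six antibodies sharing FITC, you could not identify the cause afterwards.

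An error in the other direction is also possible. Fetal liver endothelium can express CD34, CD90 and CD49f while lacking CD38 and CD45RA. Your CD14 antibody may remove some sinusoidal cells, but nothing in the panel positively establishes blood lineage.

I would read the 1% as equal frequency of cells passing this particular gate, leaving relative stem richness unresolved, quite apart from engraftment capacity. I am confident about that limit, although fetal CD66c expression is a risk I cannot confirm. Before using the full cohort, stain one sample of each tissue with CD66c on its own fluorochrome, comparing the final gate with and without its exclusion, and include CD45 to confirm that the counted cells are haematopoietic.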